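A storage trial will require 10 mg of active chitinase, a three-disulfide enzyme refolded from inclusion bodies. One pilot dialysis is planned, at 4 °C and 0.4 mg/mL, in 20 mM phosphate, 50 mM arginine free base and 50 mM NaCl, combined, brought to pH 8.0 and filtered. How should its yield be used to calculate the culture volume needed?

The calculation rests on a buffer in which one component's side effect has been cancelled. Side effects can contribute to an additive's action, so a yield measured without them may be needlessly low.

Left alone, the arginine would raise this buffer to pH 10–10.5, probably aiding folding through charge repulsion and quicker disulfide exchange. Titrated back, it lets at least one three-disulfide chitinase aggregate. If this enzyme behaves similarly, the pilot would overstate the culture required.

Split the pilot before scaling anything. Add 8.71 g/L free base to phosphate and salt already at pH 8.0, keep one portion untitrated, and lower others to pH 9 and 8 with HCl. Dialyse equal samples in separate cold baths, assay at a shared pH, and select the greatest total activity. Divide 10 mg by that condition's yield of active enzyme per litre of culture, and add a margin for exchange into storage buffer.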